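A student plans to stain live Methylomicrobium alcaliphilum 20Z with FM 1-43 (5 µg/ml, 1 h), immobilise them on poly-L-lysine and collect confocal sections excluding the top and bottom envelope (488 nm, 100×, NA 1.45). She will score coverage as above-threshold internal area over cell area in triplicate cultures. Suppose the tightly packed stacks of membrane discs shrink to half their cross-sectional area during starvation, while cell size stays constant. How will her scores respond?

Let's start with what we are imaging. FM 1-43 becomes bright in lipid, and these internal membranes are infoldings of the cytoplasmic membrane, so dye can reach them from the periplasm during the hour. We cannot resolve single discs at roughly 0.2 µm lateral resolution, but we don't need to. A tightly packed stack appears as one bright patch, and it is the area of that patch that changes.

Could blur hide the change? Suppose, roughly, that a stack is 0.6 µm across. Halving its area takes it to about 0.42 µm, still wider than the blur. If thresholding adds 0.1 µm to both diameters, we measure an area ratio near 0.55 instead of 0.50. A high threshold could err the other way by trimming the smaller, dimmer patches. To erase the difference, the stacks would have to be near or below the resolution limit to begin with, which is unlikely for prominent bundles in cells over a micrometre wide. Leaving out the top and bottom envelope also removes the main source of false internal area.

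Now let's ask whether the handling alters the stacks. The dye is a cationic amphiphile and poly-L-lysine is a polycation, so either can stress membranes, while 488 nm light can bleach the dye. To mislead us, they would have to remodel the stacks or shift many pixels across the threshold in just one condition. That is unlikely with micromolar dye, a rinsed coating and brief imaging, provided we keep the cells in their usual saline, alkaline medium to avoid osmotic shock.

So we expect her scores to fall clearly, to roughly half their starting value. With the same imaging settings and threshold rule throughout, the score should track the shrinkage, although the absolute percentages and the exact ratio will be approximate.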